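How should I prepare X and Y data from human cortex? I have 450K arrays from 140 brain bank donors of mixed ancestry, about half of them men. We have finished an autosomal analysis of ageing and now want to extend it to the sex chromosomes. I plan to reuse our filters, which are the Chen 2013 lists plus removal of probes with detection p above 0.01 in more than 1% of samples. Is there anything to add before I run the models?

Start by intersecting each exclusion list with the manifest and counting its unique probes on every chromosome. Chen's polymorphic list contains nothing on X or Y. However much it removes overall, your X data would keep their variant-affected probes. Then work through the following steps.

1. Pick a recent variant annotation and confirm that it has X entries. Ideally it should consider the last five probe bases and the extension site. At minor allele frequencies above 1%, expect about 150–180 X exclusions, or 1–2%. This is a guide, since definitions differ and the number truly affected is uncertain. Zero on X means missing coverage, whereas zero to nine on Y may be correct. If some donors belong to populations underrepresented in the reference, also inspect fluorescence intensities for genetic artifacts.

2. Count cross-reactive probes separately. Chen's cross-reactive list does include both chromosomes. Lists of this kind typically flag around 800–1,300 probes on X and 115–175 on Y.

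3. Judge Y detection p-values and variability using only donors who carry a Y. Everyone else measures background there, so your pooled rule would discard most Y probes. Bead counts and X detection can be assessed with all donors together.

4. If you go on to infer X inactivation from promoter methylation, consider dropping repetitive elements and cancer-testis gene promoters. Those promoters are usually methylated regardless of inactivation. Check alignment specificity for any hits in retained repeats or the X-transposed region.

5. Tabulate losses by chromosome after every filter, and investigate unexpected zeros or near-total losses. Report each list's reference version, frequency threshold and actual removals. If you keep only the old lists, state that X remains unfiltered for polymorphisms.

Your autosomal analysis needs no changes. Recount if you move to EPIC or a newer annotation, because the numbers will differ.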